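"No red cells, so no recombination," says the hurried fly geneticist. But a reporter inserted within a native gene has to be expressed as well as rearranged. In certain neurons it stays dark with all its activating components supplied, possibly because that stretch of DNA is silenced. Dissecting more brains cannot tell you which step failed.

A toxicologist can stumble similarly with kidney chips. The injury marker KIM-1 reaches the outflow only if cells produce and release it, and some compounds kill without raising it, possibly by curbing release. Both researchers are watching a consequence that has conditions of its own, so repetition simply reproduces the blind spot.

Here is a planning question from cell biology.

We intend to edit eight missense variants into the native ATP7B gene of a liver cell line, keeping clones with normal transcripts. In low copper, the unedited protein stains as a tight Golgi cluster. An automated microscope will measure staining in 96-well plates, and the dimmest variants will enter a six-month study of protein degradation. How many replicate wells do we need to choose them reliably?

Before calculating anything, line up the cases. Protein abundance is our recombination or injury, the thing we care about. Clustering at the Golgi is our reporter expression or marker release, the thing we also happen to require. A stable variant that spreads out might look dim in every well, and we would spend six months studying degradation that isn't happening.

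We know this trap from ATP7B's relative, ATP7A. In fibroblasts, a normal amount of that protein can resemble a null when dispersed, so missing staining with normal RNA should suggest failed Golgi localisation first. Whether ATP7B does this in our cells needs checking, and extra wells won't check it. Put a Western blot between the screen and the study, running every dim clone beside unedited and knockout cells at equal loading. Send clones with normal bands for localisation work, and spend your replicates confirming those whose bands are reduced.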